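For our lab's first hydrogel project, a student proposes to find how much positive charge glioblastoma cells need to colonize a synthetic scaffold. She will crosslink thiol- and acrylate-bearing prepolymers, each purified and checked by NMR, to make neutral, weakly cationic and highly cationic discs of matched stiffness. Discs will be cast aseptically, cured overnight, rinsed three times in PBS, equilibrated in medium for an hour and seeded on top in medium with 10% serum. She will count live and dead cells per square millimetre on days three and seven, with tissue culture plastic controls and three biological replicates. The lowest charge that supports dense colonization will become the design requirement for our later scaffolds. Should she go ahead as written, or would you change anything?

She wants cell counts to reflect charge fixed in the network, so what else changes across these discs? Stiffness is matched. Serum proteins will adsorb differently as charge rises, but that is part of how charge promotes attachment, and it is fair if later scaffolds also meet serum. Purification and NMR make leftover synthesis reagents an unlikely problem.

However, pure prepolymer is still soluble polymer until it joins the network, and crosslinking never captures all of it. In the charged discs, some of that remainder will be free polycation. The same charge that holds cells to a surface can disrupt their membranes when it is in solution, and unreacted acrylates can also attack cellular thiols. NMR of the starting materials says nothing about this fraction.

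Would the washing remove it? Rinses clear the surface, but polymer chains can take many hours or days to diffuse out of a disc around a millimetre thick. After only an hour of equilibration, much could emerge during culture, directly beneath the cells. Serum will bind some, though I would not count on it binding enough.

Would she notice? The plastic controls never encounter anything from a disc, and replicates would repeat the same exposure. Dead cells often detach, so by day three a poisoned surface could look just like one that never supported attachment. Even obvious death would not distinguish bound charge from leached polymer. She could reject a perfectly useful charge level, or find that none works, and the lab would inherit a design rule that really describes its washing procedure.

I cannot say that the leachate will reach toxic levels, but I am confident the risk justifies a short delay. She should soak all discs for several days in repeated changes of sterile PBS, so that the matched stiffness refers to washed gels. Then she should incubate spare discs in the culture volume of medium for three days and put that medium on cells growing on plastic. Once those grow as well as cells in medium incubated without discs, she can seed the experiment.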